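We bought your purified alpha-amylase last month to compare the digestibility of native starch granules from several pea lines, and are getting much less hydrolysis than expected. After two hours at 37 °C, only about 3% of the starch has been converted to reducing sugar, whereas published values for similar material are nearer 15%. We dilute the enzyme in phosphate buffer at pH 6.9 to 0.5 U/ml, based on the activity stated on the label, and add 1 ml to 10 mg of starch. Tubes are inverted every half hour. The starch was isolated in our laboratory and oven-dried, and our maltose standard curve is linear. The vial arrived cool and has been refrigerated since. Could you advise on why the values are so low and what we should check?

The most likely cause is that the enzyme is losing activity in plain phosphate buffer, although settling and a low dose could both contribute. We suggest checking the following, in this order.

1. Supplement the diluent. At 0.5 U/ml, a purified amylase is very dilute and readily lost on tube walls. It also needs calcium for stability, and pancreatic and salivary amylases need chloride for full activity. Dilute it just before use in 20 mM MOPS or HEPES at pH 6.9, with 10 mM NaCl, 1 to 2 mM calcium chloride and 0.5 mg/ml BSA. Avoid adding this much calcium to phosphate, as it can precipitate.
2. Mix continuously. Granules settle within minutes, so use end-over-end rotation, and disperse any dried lumps before adding enzyme.
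3. Match the published dose. Label units are normally measured on soluble starch, and definitions differ severalfold. You are using 0.05 U per mg of starch, which is low for native granules, so try five and twenty times as much. Check that the paper used the same enzyme source and did not include amyloglucosidase, which raises the reducing sugar reading considerably.
4. Consider the starch itself. Native smooth pea starch is fairly resistant, and residual protein, cell walls or oven drying can alter its digestibility. Compare it with a commercial pea starch, correct for moisture, and dry future preparations below 40 °C.

For the quickest diagnosis, dilute the enzyme in both buffers and assay it on soluble starch immediately and after two hours at 37 °C. Better activity in the supplemented buffer confirms the first cause. Good, stable activity in both points to mixing, dose or the granules. Include enzyme-only and starch-only blanks.

Your storage sounds fine. However, if a fresh, supplemented dilution falls well short of the label value under the stated assay conditions, please send us the lot number and your results so that we can investigate the vial.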